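A test built around one version of its target can overlook the others, and so give the wrong amount or even the wrong identity.

Sheep pestivirus infections are typed by which reference virus the animal's serum blocks best. Serum raised against a relative of swine fever virus can block one swine fever genotype well and another poorly, possibly because their surfaces differ. With only the latter on the panel, the infection passes for border disease.

Likewise, an antibody may stop detecting a protein after the enzyme PNGase F removes its sugars. The protein remains, but the attachment site is chemically changed, which may be why binding fails.

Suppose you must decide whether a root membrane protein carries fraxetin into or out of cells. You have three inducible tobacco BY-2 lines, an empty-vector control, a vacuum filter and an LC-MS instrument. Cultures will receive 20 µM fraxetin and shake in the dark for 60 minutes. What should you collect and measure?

Living cells can rework what they are fed, and a method set up for the starting compound will miss the products.

| Case | Probe | Overlooked | False reading |
|---|---|---|---|
| Sheep | One genotype | Antibodies to a relative | Border disease |
| Blot | One antibody | Digested protein | Protein lost |
| BY-2 | Fraxetin peak | Stored glycosides | Little taken up |

The rows share a logic, though their mechanisms differ. BY-2 cells add a twist of their own: an exporter can increase free fraxetin inside while shrinking the far larger glycoside store, and so resemble an importer. The increase has no proven explanation.

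Merely detecting the missing form is therefore insufficient. Direction requires a balance of parent plus conjugates in cells and medium.

- Locate the derivatives by comparing fed and unfed control cells.
- Match cell density and induction, then feed, filter and immediately freeze both fractions.
- Quantify all forms in moles, calibrating glycosides against fraxin, and check their sum against the dose.
- Calculate the share held by the cells. With comparable recovery, a share below the control's supports export, and one above it supports import.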